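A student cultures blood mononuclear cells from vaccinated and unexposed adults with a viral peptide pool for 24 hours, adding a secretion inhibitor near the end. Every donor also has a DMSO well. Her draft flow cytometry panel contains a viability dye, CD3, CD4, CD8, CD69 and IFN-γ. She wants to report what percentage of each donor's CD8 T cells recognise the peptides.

**1. Which cells will be making IFN-γ at harvest?**

Peptide-specific T cells will, but their IFN-γ also activates mucosal-associated invariant T (MAIT), γδ and NK cells. By 24 hours, these bystanders can be the majority of producers. Most MAIT cells carry CD8, so her CD8 estimate is especially vulnerable.

**2. Will her controls or CD69 separate the two kinds of response?**

They will not. Bystanders need a real response to set them off, so they stay largely quiet in DMSO wells and unexposed donors. Their signal therefore survives subtraction and resembles memory. They also upregulate CD69.

**3. What should she change?**

She should stimulate for about eight hours. If she keeps 24, she must extend the panel and remove TCRγδ+ cells and Vα7.2+CD161-high MAIT cells from live, single CD3+ lymphocytes before gating CD8. She then calculates the IFN-γ+ percentage of the remaining CD8 cells and subtracts the identically gated DMSO value. The evidence comes from SARS-CoV-2 spike peptides, so she should compare results with and without exclusions for her own antigen.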